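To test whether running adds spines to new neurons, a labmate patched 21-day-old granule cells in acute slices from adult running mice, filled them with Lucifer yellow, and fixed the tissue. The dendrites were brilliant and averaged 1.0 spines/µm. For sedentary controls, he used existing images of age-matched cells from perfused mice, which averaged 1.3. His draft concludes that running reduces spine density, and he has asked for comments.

Collect sedentary controls by the same slicing, patching and filling procedure before drawing any conclusion. Immature granule cells prepared this way can show nearly half their spines missing relative to perfused tissue, which is enough to reverse an apparent treatment effect. Brilliant dye cannot reveal spines that are gone, and the spine gains known from sliced CA1 should not be assumed for these cells.

As a rough guide, multiply a perfused baseline matched for age and layer by 0.56. His sedentary cells would then be expected near 0.73 spines/µm after filling, so 1.0 could actually represent an increase. That factor has limited support and could be 0.4 to 0.75, or further off with his protocol, so it cannot replace real controls.

He should standardize time since slicing, filling duration and fixation, and then calculate the runner-to-sedentary ratio among filled cells alone. Adding perfused runners would let him check that ratio in the other preparation. Ratios should agree better than absolute densities because the reduction appears roughly proportional. He should never pool the two preparations.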